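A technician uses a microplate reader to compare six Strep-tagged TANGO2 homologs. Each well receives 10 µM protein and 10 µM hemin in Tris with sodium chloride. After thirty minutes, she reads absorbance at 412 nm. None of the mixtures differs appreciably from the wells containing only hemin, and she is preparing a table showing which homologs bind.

1. Can she mark all six as negative?

She cannot, because ferric hemin may take over four hours to produce this family's Soret peak, whatever the instrument.

2. What should her next plate contain?

It should pair wells with and without 5 mM fresh dithiothreitol, which can give faster, larger signals. Both conditions need protein-only and hemin-only wells for subtraction.

3. When should she read it?

She should read immediately and hourly for six hours, keeping it sealed and dark. Timing evidence is sparse, so each homolog's own plateau should determine its incubation for titration.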